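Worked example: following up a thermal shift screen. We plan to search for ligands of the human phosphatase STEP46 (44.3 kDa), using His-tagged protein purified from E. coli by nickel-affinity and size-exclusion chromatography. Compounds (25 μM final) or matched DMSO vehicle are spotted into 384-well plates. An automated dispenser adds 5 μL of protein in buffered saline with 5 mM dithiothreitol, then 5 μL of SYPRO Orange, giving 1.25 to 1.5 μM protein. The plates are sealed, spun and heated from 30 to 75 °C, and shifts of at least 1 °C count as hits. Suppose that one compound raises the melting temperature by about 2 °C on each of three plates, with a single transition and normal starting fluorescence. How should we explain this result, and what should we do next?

If I picture myself as STEP46, I leave the sizing column folded, wait in reducing buffer, and land on a spot of compound. Dye arrives, the plate is sealed and spun, and I have minutes to bind before heating exposes my core. Am I still native when the ramp begins? My catalytic cysteine is vulnerable to oxidation, and some compounds generate peroxide with dithiothreitol. However, excess reductant offers protection, and normal starting fluorescence with a single transition argues against substantial prior unfolding. Subtle covalent modification remains possible, which is a question about how the compound acts.

Could I simply have more or fewer neighbours in this well? Aggregation can make my apparent melting temperature depend on concentration, but dispensing errors of a few percent, or even the whole 1.25 to 1.5 μM range, should shift it by tenths of a degree at most, as a rough estimate. Two degrees would probably require a severalfold error, recurring with this compound on three plates and conspicuous in the fluorescence amplitude. I can dismiss that. Meanwhile, the compound outnumbers me nearly twentyfold, enough for a ligand of micromolar affinity to hold me folded longer.

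I therefore read this as a real hit, most likely a compound binding and stabilizing folded STEP46, although the shift establishes neither affinity nor inhibition. Next I would titrate fresh, purity-checked compound in the melt assay, confirm binding by a dye-free method such as surface plasmon resonance, and measure phosphatase activity. If it inhibits, I would test reversibility, catalase sensitivity and selectivity against related phosphatases.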